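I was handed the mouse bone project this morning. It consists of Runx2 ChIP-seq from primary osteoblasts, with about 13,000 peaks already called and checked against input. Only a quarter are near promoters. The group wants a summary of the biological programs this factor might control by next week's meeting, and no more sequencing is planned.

My default would be nearest-gene annotation, but that misses enhancers acting past their neighbors. Requiring a documented link would cost me too much real signal, given how incomplete the catalogs are. So my priority is that links override proximity where available, while every other peak keeps its nearest gene.

I'll reserve 5 kb around start sites for nearest-gene assignment. Outside those windows I'll pool mouse DNase sites and CAGE enhancers at their deposited widths, since inflating them to 1 kb is likelier to hurt. I'll merge whatever direct ChIA-PET contacts and CAGE or DNase correlations exist, permit multiple targets, and fill all gaps by nearest start site. Poly-Enrich can handle the unequal assigned lengths.

Support for this comes from human data, so I should check it in mouse. Using public factors' own GO annotations as positives and size-matched unrelated terms as negatives, I'll compare F1 = 2TP/(2TP + FP + FN) against plain nearest-gene assignment on identical peaks. Any individual targets on my slides will be labeled tentative.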